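Anyone imaging fluorescent tumour markers would assume that tissue's background glow falls with wavelength. With a filtered white lamp, however, leaked light can make it rise. A fit that forbids this pushes the light into its other terms, widening uncertainty and probably understating weak marker signals.

Biologists estimating cell growth may likewise freeze a roughly clustered family tree and refit only its dates. Growth can come out far too fast, probably because misplaced cells force divisions to crowd early. In both cases, the adjustable quantities pay for a structure that was never tested.

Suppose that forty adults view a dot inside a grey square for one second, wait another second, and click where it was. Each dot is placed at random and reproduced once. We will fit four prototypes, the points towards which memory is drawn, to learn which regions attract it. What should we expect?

The number four is settled in advance, like the background's slope or the tree's shape, so only the prototypes' positions and pull can respond to the data. Neighbouring regions will merge and elongated ones will shrink to points. Expect four plausible locations that understate the structure. Unlike the slope, this cannot be mended simply by freeing one term, because single reproductions carry little signal.

Prototype fits can undercount attractors as well as misplace them, and moving all four to the corners retains the assumption. Instead, start about 500 chains at random positions, passing each response to a new person for about 20 rounds, until the distribution settles. Smooth the endpoints with a Gaussian 0.025 of the image wide. Expect graded density towards edges and vertices, and quote any count with its viewing time and smoothing.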